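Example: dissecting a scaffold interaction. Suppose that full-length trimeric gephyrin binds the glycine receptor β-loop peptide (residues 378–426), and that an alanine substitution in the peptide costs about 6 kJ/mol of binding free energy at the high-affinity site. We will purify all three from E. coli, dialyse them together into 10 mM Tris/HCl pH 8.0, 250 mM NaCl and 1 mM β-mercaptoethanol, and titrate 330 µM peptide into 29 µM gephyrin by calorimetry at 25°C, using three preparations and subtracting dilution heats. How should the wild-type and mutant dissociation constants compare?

Let's turn the energy into a ratio. At 25°C, RT is 2.48 kJ/mol, so losing 6 kJ/mol multiplies the dissociation constant by exp(6/2.48), or about 11.

Could pH upset that? Gephyrin can form larger oligomers as pH falls, so binding at pH 8.0 might differ from binding in a cell. But we are comparing two peptides against the same trimer in the same dialysate. To change our ratio, oligomerisation would have to occur here and affect the peptides differently, by about 1.7 kJ/mol for a twofold shift. Nothing suggests that, so it only limits extrapolation to physiological conditions.

Can we measure both constants? If we take a rough wild-type value of 0.1 to 1 µM, the mutant falls at about 1 to 11 µM. With 29 µM gephyrin subunits, both should give fittable curves, and a typical run takes us to about twofold peptide excess. Weaker sites may contribute heat, so we should fit them separately where the data require it.

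We therefore expect the mutant's high-affinity dissociation constant to be about 11 times the wild type's, with a visibly shallower transition in its titration.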